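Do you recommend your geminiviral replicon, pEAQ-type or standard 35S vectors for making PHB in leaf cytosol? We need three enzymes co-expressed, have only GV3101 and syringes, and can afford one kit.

I'd buy pEAQ-HT or an equivalent from whichever supplier suits you. It expresses strongly, carries its own P19 silencing suppressor and works in GV3101.

Clone each enzyme separately, mix the three strains at OD600 0.2 to 0.3 each, and infiltrate four- to five-week-old benthamiana. Use 10 mM MES at pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Cytosolic PHB builds up slowly and can be undetectable at peak expression, so re-infiltrate the same patches on day 5 and harvest around day 13, unless a pilot shows polymer earlier.

Geminiviral replicons suit fast production of one or two proteins but cause more necrosis. Standard 35S plus P19 is better if you want to vary promoters or assemble everything on one T-DNA.

Cytosolic yields are usually low, so measure by GC-MS against a mix lacking PhaC. If the signal is marginal, try plastid targeting before changing vectors.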